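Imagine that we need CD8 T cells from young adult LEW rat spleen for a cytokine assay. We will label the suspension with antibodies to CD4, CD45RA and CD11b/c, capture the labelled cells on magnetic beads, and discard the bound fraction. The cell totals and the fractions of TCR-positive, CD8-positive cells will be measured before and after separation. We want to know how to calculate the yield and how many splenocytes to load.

A hasty calculation would treat the final CD8 percentage as the yield, although it describes only purity. Yield has to be derived from cell numbers.

If N splenocytes are loaded and a fraction p are CD8 T cells, the input contains Np target cells. An output of M cells with target fraction q contains Mq. Recovery is therefore

R = Mq / (Np).

To obtain K target cells, load N = K / (pR).

An antibody compromises the preparation if it removes cells that were meant to be kept. Anti-CD4 is expected to do this when the goal is LEW splenic B cells, since most of the marginal zone subset carries CD4. Here, anti-CD45RA is already sending B cells to the waste. Whether a marginal zone cell is caught by one antibody or two, it belongs in the discarded fraction and contributes to neither Np nor Mq.

Keep the cocktail as planned, report q as purity and R as recovery, and use R to size the next preparation.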